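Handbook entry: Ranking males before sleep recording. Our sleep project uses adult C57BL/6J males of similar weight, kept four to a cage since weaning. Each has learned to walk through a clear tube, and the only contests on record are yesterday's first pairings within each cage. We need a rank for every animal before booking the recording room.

1. Check the housing record. Singly housed strangers that meet only in the tube often keep swapping ranks, and need home-cage resident-intruder encounters first. These males live together, so their relationships have already had time to form.
2. Proceed directly with daily tube round robins, because the contests can reveal the existing order. Rank by wins.
3. Accept ranks once they hold for four round robins and winners repeat more often than coin flips would. Findings on stability vary among laboratories, so verify this for each cage.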